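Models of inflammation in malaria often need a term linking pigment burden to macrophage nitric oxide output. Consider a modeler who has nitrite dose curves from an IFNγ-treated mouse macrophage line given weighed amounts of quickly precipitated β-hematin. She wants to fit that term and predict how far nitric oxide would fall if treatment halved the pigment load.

The prediction inherits the properties of the powder. Quick precipitation favors nanocrystal aggregates, and their roughly threefold boost, against twofold for parasite-sized crystals, doubles the increment attributed to pigment. Before fitting, require electron micrographs showing uniform 0.8–1.0 µm crystals. Otherwise, obtain new curves from a size-checked batch made by slow, stirred acidification and annealing at 70°C. Simply halving the coefficient is unsafe, because limited evidence indicates that natural pigment can exceed acid-precipitated material in activity. Anchor the term by assaying natural and validated synthetic pigment together at equal heme doses.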